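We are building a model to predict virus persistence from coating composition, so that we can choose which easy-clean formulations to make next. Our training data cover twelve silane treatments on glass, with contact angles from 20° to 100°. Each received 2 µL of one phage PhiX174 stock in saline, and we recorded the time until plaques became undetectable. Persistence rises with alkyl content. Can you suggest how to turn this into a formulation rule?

Fix the training data before fitting a rule. Across your contact angles, footprints shrink from about 12 to 2.5 mm², so infectious units per wetted area rise nearly fivefold. That alone can lengthen survival, and your model would credit it to alkyl groups. Adding footprint as a covariate will help little if it closely tracks composition.

Measure the footprints and repeat at a common density well above detection. Use equal doses and volumes on equal marked areas if the liquid stays put. Otherwise, make each concentration equal to target density × footprint / drop volume. For 2 × 10⁴ PFU/mm², your extremes need 1.2 × 10⁵ and 2.5 × 10⁴ PFU/µL, respectively. Report doses and drying times, since both will vary and drying speed may contribute.

Add a series at one tenth the density, keep temperature and humidity constant, and plot log survival time against log density. If the treatments share a curve, density probably explains your trend. If they separate, build your formulation rule on the differences at matched density.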